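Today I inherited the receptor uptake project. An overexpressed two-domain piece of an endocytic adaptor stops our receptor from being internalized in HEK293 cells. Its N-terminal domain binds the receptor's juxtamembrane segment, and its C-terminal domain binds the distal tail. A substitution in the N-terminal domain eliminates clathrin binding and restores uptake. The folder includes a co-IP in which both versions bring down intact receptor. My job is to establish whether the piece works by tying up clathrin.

That co-IP tells me only that at least one receptor contact remains. If the substitution also spoiled juxtamembrane binding, the distal tail could keep the band there, and uptake might have recovered for a reason unrelated to clathrin.

1. My priority is to examine each contact alone. I will pull down the original and substituted pieces with intact receptor, receptor missing the distal tail, and receptor missing the juxtamembrane segment, checking inputs throughout. If only the original binds the receptor missing its distal tail, the substitution has two defects.

2. I will do this with the very constructs used for uptake. A substitution that is harmless to binding in the isolated domain may damage it in the longer piece.

3. I will disable the distal-tail binding site in the otherwise unaltered piece. If it still blocks uptake, that contact is dispensable, and our control may have been reporting on the wrong interaction. This would not prove clathrin sequestration, because the juxtamembrane contact remains.

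4. I will shorten the piece and score each truncation for receptor binding, clathrin binding and inhibition. One that inhibits without binding clathrin would argue against simple titration. I need all three readouts, since receptor binding does not guarantee inhibition.

5. I will ask whether a receptor lacking the juxtamembrane segment escapes inhibition, using a matched background in which its baseline uptake is measurable. Transferrin uptake will show whether clathrin-mediated endocytosis is disturbed generally.

I will credit clathrin only if both receptor contacts survive individually. If one disappears, I will report that the substitution relieves inhibition while disrupting both clathrin binding and a receptor contact, so either or both may be required. These overexpression pull-downs cannot establish affinity or direct binding, and a result from a short truncation will not exclude a role for clathrin in the longer piece.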